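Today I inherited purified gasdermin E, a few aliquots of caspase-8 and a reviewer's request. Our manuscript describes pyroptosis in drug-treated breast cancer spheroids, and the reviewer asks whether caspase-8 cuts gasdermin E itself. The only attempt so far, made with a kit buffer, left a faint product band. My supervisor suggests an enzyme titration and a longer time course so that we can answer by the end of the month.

A titration would only describe the kit buffer, and cells in a spheroid may be more acidic. Caspase-8 is sluggish on gasdermin E near pH 7.4, works markedly better at 6.5, and seems able to skip caspase-3 when cells acidify. So pH comes first.

I will make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mm fresh DTT, adjusting portions to pH 7.4, 7.0 and 6.5 at 37 °C. I must check that the protein stocks do not shift those values.

Each pH gets 2 µM substrate with and without 100 nM enzyme, sampled at 0, 30 and 120 minutes. The blanks will expose contaminating proteases. At 6.5, I also need a caspase-inhibitor tube and a D270A substrate tube, neither of which should yield the fragment. At both extremes, I will run caspase-8 on Bid and caspase-3 on gasdermin E to see whether any effect belongs to my pair. That makes twelve reactions.

I will compare the fraction cleaved, f, on one gel. If substrate is well below Km, kcat/Km is roughly −ln(1 − f)/(E × t), for active enzyme concentration E and time t. If everything stays weak, I will try more enzyme or dimer-stabilizing salts.

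Next I need the intracellular pH of treated spheroids, so I can match the assay to it. Both caspases cut at Asp270, so telling them apart requires separate knockdowns. I will counter acidification with about 5 mM ammonium chloride and impose it with about 20 mM lactic acid alongside the drug. Hydrochloric acid should mimic lactic acid, while sodium lactate should not. Acid can also boost upstream activation, so only my purified reactions isolate cleavage.

Our reply will state each pH tested. The acid effect has slender support and no established mechanism, and I will not assume that caspase-8 equals caspase-3 or that acidity alone suffices.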